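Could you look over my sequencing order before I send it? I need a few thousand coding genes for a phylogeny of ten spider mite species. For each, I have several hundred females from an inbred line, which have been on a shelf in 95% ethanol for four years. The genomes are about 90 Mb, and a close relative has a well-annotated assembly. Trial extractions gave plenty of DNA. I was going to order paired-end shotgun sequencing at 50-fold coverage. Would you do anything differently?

Send the shotgun order as it stands. I would suggest trying RNA from the preserved animals if their genomes were huge and unsequenced, because DNA reads then go mostly to noncoding sequence, while years in strong ethanol can leave enough RNA to assemble thousands of genes. Your genomes are only 90 Mb, however, so 50-fold coverage takes just 4.5 Gb per species, and most genes should assemble in one piece. Assemble each line, remove plant and microbial contigs, and annotate with the relative's proteins. Then check BUSCO completeness and align the single-copy orthologs.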